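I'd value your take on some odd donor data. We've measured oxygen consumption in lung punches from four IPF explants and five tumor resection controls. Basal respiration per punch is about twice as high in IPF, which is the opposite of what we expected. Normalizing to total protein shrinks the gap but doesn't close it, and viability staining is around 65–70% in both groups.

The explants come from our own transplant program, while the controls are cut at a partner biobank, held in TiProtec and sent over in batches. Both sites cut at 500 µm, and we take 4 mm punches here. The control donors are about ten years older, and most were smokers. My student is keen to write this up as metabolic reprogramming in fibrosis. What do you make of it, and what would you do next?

I wouldn't call it reprogramming yet. Disease is completely confounded with handling, since only the controls were cut elsewhere, stored and shipped. I'd consider three explanations, in this order:

- Cold storage may have depressed control respiration. Even in TiProtec, mitochondrial function can fall while membranes stay intact, so matching viability stains don't exclude this. Beyond about two weeks, its iron chelators (deferoxamine and LK 614) can worsen the metabolic loss in lung slices, possibly by removing iron the cells need.
- IPF punches probably contain more cells, which fits the gap shrinking on normalization. Total protein includes matrix, so use DNA or nuclear counts, plus citrate synthase activity for mitochondrial content.
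- The difference may be biological but reflect cell composition, with more fibroblasts, airway epithelium and immune cells in IPF. Age and smoking could contribute too, though nine donors are too few to adjust for them.

Start by plotting control respiration against days in storage, and check how long each group recovered before measurement, and in what solution. A downward trend would be telling, although a flat line wouldn't exclude an early hit. Ask the biobank whether they add the chelators.

The decisive experiment is to split slices from your next two or three explants. Measure half fresh, and put half through the biobank's routine, matching solution, duration and transport. If that means over two weeks with chelators, store some without them too, to see whether they affect respiration. Give all the same overnight recovery at 37 °C and use about six punches per condition from adjacent slices. If storage pulls IPF respiration down to control levels, handling could explain the whole gap. Do the same with a local resection if possible, since normal lung may tolerate cold differently. If fresh controls are unobtainable, store all future IPF tissue to match.

In those runs, add oligomycin, titrated FCCP and rotenone with antimycin A. This lets you subtract nonmitochondrial consumption and compare respiratory ratios that depend much less on cell number.

Your student could also compare fibrotic and relatively spared regions within each explant, with histology on neighboring punches, which holds donor and handling constant. If higher respiration per cell tracks fibrosis and survives matched storage, there is a paper, though claiming reprogramming would still need evidence within a defined cell type.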